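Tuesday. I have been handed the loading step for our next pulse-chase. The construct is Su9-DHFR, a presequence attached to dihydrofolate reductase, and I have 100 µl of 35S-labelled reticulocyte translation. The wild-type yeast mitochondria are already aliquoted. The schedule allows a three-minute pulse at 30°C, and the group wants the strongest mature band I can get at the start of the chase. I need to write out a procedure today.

Above all, I will keep the precursor in its undiluted lysate until it meets the mitochondria. My instinct with so brief a pulse is to precipitate with ammonium sulfate and unfold in 8 M urea. But Su9 is a strong presequence, and that treatment can make its import worse, probably by taking away targeting factors picked up in the lysate. The Oxa1 presequence is known to bind TOMM34, although the mechanism for Su9 is less certain.

Each tube gets about 50 µg of mitochondria, with no protease shaving so that Tom70 survives. They will sit for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH. Lysate goes in last, and I mix immediately. I will start at 1% by volume and titrate both lysate and mitochondria to find the plateau. At three minutes I will dilute tenfold with ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.

Could unfolding still win at three minutes? The evidence only covers pulses of five minutes or more, so I need my own check. I will denature one portion of this translation, leave an equal portion alone, and import both at my actual time and temperature. Both get proteinase K at 100 µg/ml for 30 minutes on ice. Each also needs a partner tube without membrane potential, or I could mistake resistant, folded DHFR for imported protein.

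For efficiency, I will divide protected mature signal by input precursor signal, then multiply by the ratio of precursor methionines to mature methionines. The decision goes by absolute protected signal, though, because a good percentage can hide material lost during precipitation.

If the bands are faint, I will centrifuge diluted precursor without mitochondria at 30,000g for 15 minutes to look for aggregates. Unless the denatured portion clearly wins, the chase gets plain lysate.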